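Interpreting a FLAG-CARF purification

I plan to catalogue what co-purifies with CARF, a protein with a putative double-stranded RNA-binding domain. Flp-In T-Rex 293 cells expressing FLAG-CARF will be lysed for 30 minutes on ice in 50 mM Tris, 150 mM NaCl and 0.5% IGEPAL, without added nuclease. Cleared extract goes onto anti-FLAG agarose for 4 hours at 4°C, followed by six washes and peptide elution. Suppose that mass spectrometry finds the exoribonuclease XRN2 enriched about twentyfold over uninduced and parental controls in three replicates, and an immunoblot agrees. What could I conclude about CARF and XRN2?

It helps to follow a CARF molecule out of the nucleus. During half an hour on ice, it enters a mild extract in which much structured and protein-coated RNA survives. It then spends four hours on the beads, where it can keep its partners or collect new ones, before six washes strip away whatever dissociates quickly. Your controls show that XRN2 arrives because CARF is there, but they don't reveal what holds it.

One possibility is that CARF grips an RNA while XRN2 sits elsewhere on the same molecule. Control beads would lack that tether too, so even twentyfold enrichment cannot exclude it. To overturn a protein association, however, bridging would have to account for nearly all the recovered XRN2. That seems unlikely for this pair, because CARF, also called CDKN2AIP, has a conserved XRN2-binding domain, separate from its putative RNA-binding region and shared with NKRF and nematode PAXT-1. That gives it a way to hold XRN2 through salt and detergent conditions as gentle as yours. RNA may well explain other entries in your catalogue, particularly ribosomal proteins and hnRNPs.

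CARF could also first meet XRN2 after lysis, helped by overexpression. But both normally live in the nucleus, the XRN2 is endogenous, and extraction dilutes them considerably. Some exchange in the tube is plausible, whereas an association that exists only there is much less so.

You can conclude that XRN2 specifically and reproducibly co-purifies with FLAG-CARF, most likely as part of a protein complex that exists in the cell. The purification alone doesn't establish direct contact, RNA independence or an effect on XRN2 activity. If you want to claim RNA independence, treat half the extract with Benzonase and magnesium and confirm digestion. I would expect XRN2 to remain while many RNA-tethered passengers disappear. A claim of direct binding would need purified proteins.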